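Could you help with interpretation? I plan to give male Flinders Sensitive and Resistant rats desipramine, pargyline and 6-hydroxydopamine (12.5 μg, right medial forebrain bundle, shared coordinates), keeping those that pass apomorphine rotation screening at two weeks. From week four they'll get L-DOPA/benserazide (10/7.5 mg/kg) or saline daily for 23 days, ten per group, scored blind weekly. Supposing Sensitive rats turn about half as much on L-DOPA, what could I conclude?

The first thing I'd consider is whether the lesions match, since shared coordinates and strain differences in size or drug handling could leave unequal dopamine loss. To halve turning, though, Sensitive rats would probably need substantially more surviving innervation. A 12.5 μg bundle injection usually gives near-complete denervation, and apomorphine rotation generally requires roughly 90% depletion, so your screen removes most of that variation. Striatal tyrosine hydroxylase staining and each strain's exclusion rate would confirm this.

Desipramine is also an antidepressant, and pargyline irreversibly inhibits monoamine oxidase, so either might affect these strains differently. However, after single doses and four weeks, desipramine will be gone and the enzyme largely replaced. Likewise, apomorphine can prime later responses, but both strains receive it, and one exposure is small beside 23 days of L-DOPA.

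You could reasonably conclude that, among well-lesioned males, Sensitive rats have a weaker rotational response to this L-DOPA regimen, with unequal lesions an unlikely explanation. The saline groups will show whether spontaneous turning differs, and the weekly scores whether the gap is present initially or grows with sensitisation. Turning alone would not establish less dyskinesia or less therapeutic benefit, or attribute the difference to the depression-like trait itself.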